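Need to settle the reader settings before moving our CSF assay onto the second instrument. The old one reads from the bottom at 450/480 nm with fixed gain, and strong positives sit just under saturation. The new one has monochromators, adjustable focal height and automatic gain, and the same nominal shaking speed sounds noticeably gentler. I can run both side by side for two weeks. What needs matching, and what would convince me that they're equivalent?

Shaking and actual well temperature matter most, because they change the reaction itself. I'd match those by performance and use the optics simply to get a comparable scale.

1. I'd copy the shaking mode and shake/rest cycle, then check orbit diameter, since equal rpm need not mean equal agitation. If lags are longer, I'd raise the speed in steps of about 100 rpm while watching the negatives.
2. I'd verify temperature in centre and edge wells of a dummy plate and match the read interval.
3. I'd keep bottom reading at 450/480 nm, with bandwidths around 10 nm to limit crosstalk, and optimise focal height on a positive well at assay volume.
4. Automatic gain must be off. I'd fix it with a finished strong positive at about 70 to 80% of range, then derive a new threshold from negatives.

Week one is for tuning. Reading a finished plate on both instruments separates optical differences from kinetic ones. Week two is for at least three paired runs with locked settings, a shared master mix, a dilution series and about 20 positive and 20 negative CSFs, including weak positives.

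I'd be convinced by matching calls, endpoints within half a log, no extra reactive negative wells and lag differences within the old reader's usual variation. If weak positives drop out, diagnostics stay on the old reader while I revisit shaking.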